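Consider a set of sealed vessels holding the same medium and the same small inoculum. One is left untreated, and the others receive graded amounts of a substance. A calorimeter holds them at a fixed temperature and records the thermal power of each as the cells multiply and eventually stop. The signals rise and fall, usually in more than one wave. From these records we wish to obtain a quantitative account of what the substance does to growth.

Express power P as a function of cumulative heat H, and extract a maximal rate and an apparent affinity from each metabolic phase. The derivation shows why both are needed.

Assume that heat tracks biomass formed and nutrient consumed. Biomass is then represented by H, plus the inoculum's heat equivalent if that matters. Remaining nutrient is N = H0 − H, where H0 marks exhaustion. Saturating kinetics give a specific growth rate r0·N/(N + Hf), with maximum r0 and half-saturation constant Hf. Multiplying by biomass gives

P = r0·H·(H0 − H)/(H0 − H + Hf).

Time has dropped out, taking delays with it. At small H the slope is r0·H0/(H0 + Hf), which is all that an early exponential fit measures. Raising r0 and Hf together can leave it unchanged, and it contains no parameter of any later phase. Hence we split the curve by its peaks and shoulders and treat the segments consecutively, without summation, keeping H cumulative and discarding transitions and stress tails.

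At a peak (Hm, Pm), setting dP/dH = 0 yields N·(N + Hf) = Hm·Hf. Defining s = Hm/H0, we obtain

- H0 = Hm/s
- Hf = Hm·(1 − s)²/[s(2s − 1)]
- r0 = (Pm/Hm)·s/(2s − 1)

Fitting thus reduces to scanning s between 0.5 and 1 for minimum residuals, repeated for neighboring peak coordinates. The factor 2s − 1 explains why r0 and Hf become inseparable near 0.5 and why earlier peaks cannot be fitted. Verify the first phase's predicted slope, seek residual deviations under about 1.5% of Pm, and perturb the range and peak height.

To compare matching phases, set N = Hf,control. The treated culture's saturation is then x = Hf,control/(Hf,control + Hf,dose), and its rate relative to the control's maximum is y = x·r0,dose/r0,control. Plot y against x through increasing doses, starting from the control at (0.5, 0.5). Lowering r0 alone lowers only y. Raising Hf alone shrinks both toward the origin. Compensation moves x at constant y.

Report the pair for each phase. It describes an effect without proving a mechanism, and since experimental support is sparse, check that independent runs reproduce the paths.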